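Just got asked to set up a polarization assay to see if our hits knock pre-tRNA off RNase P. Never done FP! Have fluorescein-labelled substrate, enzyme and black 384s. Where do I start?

Start by measuring binding without cleavage, replacing magnesium with 5 to 10 mM calcium, which greatly slows cutting.

1. Put 2 to 5 nM substrate in 20 µL of buffer with 0.01% Tween-20. Read at 485/535 nm, aiming for intensity tenfold above buffer.
2. Titrate enzyme twofold from about 1 µM, reading after 20 minutes. Polarization should rise to a plateau, ideally by 50 mP or more. If it barely moves, try shortening the labelled leader.
3. Choose an enzyme concentration giving 50 to 80% binding, then titrate DMSO alone. Whatever your screen tolerated, even 1 to 2% can slow pre-tRNA cleavage and might weaken binding. If binding drops, concentrate your stocks or try PEG 200, checked the same way.
4. Titrate your hits at constant solvent. Displacement lowers polarization.
5. Include substrate alone, complex with and without solvent, and complex with excess unlabelled pre-tRNA as your positive control.

Check total intensity too, since fluorescent or quenching compounds can fake a result, and confirm on a gel that the substrate stays intact.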